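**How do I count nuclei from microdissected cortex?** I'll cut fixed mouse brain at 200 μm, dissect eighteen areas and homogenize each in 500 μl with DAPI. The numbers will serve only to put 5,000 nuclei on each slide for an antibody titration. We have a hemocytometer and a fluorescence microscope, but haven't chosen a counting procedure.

**Best answer:** Debris is unlikely to fool you, because DAPI picks out the nuclei.

Counting after extensive subdivision does raise the question of recovery. Many tiny handling losses probably accumulate, and cortex prepared this way can yield 25-30% fewer nuclei than intact tissue. Anyone reporting cells per area would need to calibrate against an unsectioned hemisphere.

You may well lose as many, but you are asking what is in the tube, and you will count after those losses. Mix each suspension thoroughly, count a few aliquots in the hemocytometer, and divide 5,000 by the mean number per microlitre to get the volume for each slide. Use that concentration as measured, with no recovery factor.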